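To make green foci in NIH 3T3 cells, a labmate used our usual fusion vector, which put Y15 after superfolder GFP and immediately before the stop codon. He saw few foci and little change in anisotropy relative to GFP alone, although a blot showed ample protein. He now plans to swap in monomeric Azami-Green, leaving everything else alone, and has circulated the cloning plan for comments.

The swap leaves the likeliest fault in place, since Y15 can work poorly as a protein's final segment. He should keep superfolder GFP and either lead with Y15 and a glycine linker or append HA behind the tag. This guidance rests on little evidence, so his existing plasmid belongs beside both new ones at comparable expression. Switching to a monomer could also hide success. Foci apparently rely on cargo molecules binding one another, so monomeric Azami-Green can remain diffuse even when reduced anisotropy shows clustering.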